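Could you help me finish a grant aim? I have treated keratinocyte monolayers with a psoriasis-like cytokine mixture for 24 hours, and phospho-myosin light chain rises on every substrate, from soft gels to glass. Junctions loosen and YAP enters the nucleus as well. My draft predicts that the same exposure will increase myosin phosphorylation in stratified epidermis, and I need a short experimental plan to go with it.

A quick extrapolation would probably get the sign wrong. In layered epidermis, this mixture can reduce myosin phosphorylation within a day, and softening a monolayer's substrate does not reproduce that.

Rewrite the aim to predict junction disruption and nuclear YAP in both systems, with phospho-myosin falling in tissue. Treat monolayers and tissue side by side, stain the singly and doubly phosphorylated light chain, and normalize background-corrected intensities to each system's untreated control. Do not use YAP or junctions as proxies for myosin. Support for the decrease is still thin, so include independent pilot cultures.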